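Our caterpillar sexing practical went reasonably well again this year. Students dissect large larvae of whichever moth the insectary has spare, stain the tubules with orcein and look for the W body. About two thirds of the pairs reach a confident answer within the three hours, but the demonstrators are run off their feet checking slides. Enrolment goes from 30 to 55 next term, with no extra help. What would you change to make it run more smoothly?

I'd settle on one species and have students check their own slides against a reference before calling a demonstrator. Moths vary in how clear the W body is, and some lack it, so using whatever is spare may account for many of the uncertain answers. Ephestia kuehniella is a good choice, being cheap to rear, with a clear body and testes visible through the skin of male larvae.

- Book final instars now, allowing three per pair, and test the batch with freshly filtered stain a week ahead. Presort them by testes and give each pair a coded male and female, so that everyone has a comparison.

- Show a short dissection video and put photographs on each bench of tubules beside silk glands and fat body. Add your own images of female, male, overstained and overly thick preparations.

- Give a scoring rule, such as examining 20 large, intact nuclei at 400x. A body in more than half means female, two or fewer means male, and anything between means another slide. Check those cutoffs on your trial batch.

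- Have students make two slides per larva at the outset, so that a bad squash doesn't mean another dissection.

- Set up two reference microscopes with known male and female slides. Pairs should bring their counts and a phone photograph when asking for help, after comparing with a neighbouring pair.

- Set a checkpoint at about 90 minutes. Anyone without readable nuclei gets prefixed tubules or a prepared slide, and you release the answer codes near the end for self-marking.

If the insectary can't guarantee one species, test whatever it offers beforehand on known sexes at the instar the class will use, and keep a reserve of good slides. In some moths, such as Lobesia botrana, the body is clear in young larvae but tiny or absent in large final-instar nuclei, so a well-stained female can look male. In that case, use younger larvae or have students check the gonads. If microscopes are limiting, use groups of three with dissecting, staining and scoring roles that rotate between larvae.

With time for only two changes, I'd choose the fixed species and the bench photographs, since they should remove most of the requests to check slides.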